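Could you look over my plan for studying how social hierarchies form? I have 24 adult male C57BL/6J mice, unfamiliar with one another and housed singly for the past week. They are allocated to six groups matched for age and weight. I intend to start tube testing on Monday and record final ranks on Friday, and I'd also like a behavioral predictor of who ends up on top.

Allow about two weeks, because with tube contact alone Friday's ranks will probably still be shifting. Spend six days on resident-intruder encounters, with each pair meeting once in each male's home cage for 30 to 60 minutes. Your predictor is each male's defensive time divided by the pair's total. Lower shares point to higher rank, whereas attacks and weight tell you little. Next, run two tube round robins daily for at least a week. Experience elsewhere is mixed, so check that your ranks hold through four consecutive round robins.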